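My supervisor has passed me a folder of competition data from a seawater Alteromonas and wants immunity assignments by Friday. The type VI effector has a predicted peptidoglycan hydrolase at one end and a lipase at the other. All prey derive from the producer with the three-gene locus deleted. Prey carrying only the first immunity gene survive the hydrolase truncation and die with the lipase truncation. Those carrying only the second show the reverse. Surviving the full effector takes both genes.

Do I need anything beyond these counts? Self-competition can conceal a pair when the producer's species withstands one domain without its immunity protein. The sign would be a secreted truncation that kills nothing, with one gene apparently doing no work. Here each truncation kills kin and each is blocked by a different gene, so nothing calls for a second species. I will compare log counts with the empty-vector controls as usual, then assign the first gene to the hydrolase and the second to the lipase. The full effector's requirement for both agrees.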